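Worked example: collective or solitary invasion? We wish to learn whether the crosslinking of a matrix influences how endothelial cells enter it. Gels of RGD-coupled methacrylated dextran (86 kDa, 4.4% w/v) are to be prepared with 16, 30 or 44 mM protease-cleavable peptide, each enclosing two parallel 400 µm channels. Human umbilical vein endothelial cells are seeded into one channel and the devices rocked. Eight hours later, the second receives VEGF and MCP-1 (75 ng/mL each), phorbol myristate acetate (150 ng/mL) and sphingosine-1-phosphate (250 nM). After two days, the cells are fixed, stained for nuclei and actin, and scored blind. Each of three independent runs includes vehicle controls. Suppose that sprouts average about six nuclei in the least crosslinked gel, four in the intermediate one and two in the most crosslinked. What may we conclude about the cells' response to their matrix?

Let's go through what each ingredient does besides its intended job. Dextran and RGD are nominally constant, as are seeding, rocking and fixation. The phorbol ester and sphingosine-1-phosphate affect junctions as well as invasion, but every gel receives the same doses. The peptide is what changes, and it adds solid material and tightens the network, so we should ask whether it also holds back the attractants.

The largest of these, VEGF, is a few nanometres in radius, and these gels are still roughly 90% water. With a rough diffusion coefficient of 30–100 square micrometres per second, it crosses a gap of about a millimetre in several hours, against 48 hours of exposure. Even a twofold slowing would mostly delay the onset, because the steady profile between a source and a sink depends little on the diffusion coefficient. The two lipophilic compounds could bind to methacrylate groups, but the backbone is the same throughout and any albumin in the medium will help carry them. To explain a threefold difference in sprout size, we would need a severalfold slowing or strong, selective retention. Neither seems likely here.

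The peptide also has two inseparable effects. More of it stiffens the gel and gives cells more bonds to cut before they can advance. Both are real effects of crosslinking, so they leave our comparison intact, although we cannot credit stiffness alone.

We can conclude that the cells respond to matrix crosslinking by forming smaller sprouts, falling from about six nuclei to four to two over two days under this cocktail. Different attractant gradients are an unlikely explanation. Smaller sprouts need not mean a switch to solitary invasion, since a two-cell sprout may simply be a short, connected one. For that further claim, we would count detached cells in the same images and compare them at similar invasion depths.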